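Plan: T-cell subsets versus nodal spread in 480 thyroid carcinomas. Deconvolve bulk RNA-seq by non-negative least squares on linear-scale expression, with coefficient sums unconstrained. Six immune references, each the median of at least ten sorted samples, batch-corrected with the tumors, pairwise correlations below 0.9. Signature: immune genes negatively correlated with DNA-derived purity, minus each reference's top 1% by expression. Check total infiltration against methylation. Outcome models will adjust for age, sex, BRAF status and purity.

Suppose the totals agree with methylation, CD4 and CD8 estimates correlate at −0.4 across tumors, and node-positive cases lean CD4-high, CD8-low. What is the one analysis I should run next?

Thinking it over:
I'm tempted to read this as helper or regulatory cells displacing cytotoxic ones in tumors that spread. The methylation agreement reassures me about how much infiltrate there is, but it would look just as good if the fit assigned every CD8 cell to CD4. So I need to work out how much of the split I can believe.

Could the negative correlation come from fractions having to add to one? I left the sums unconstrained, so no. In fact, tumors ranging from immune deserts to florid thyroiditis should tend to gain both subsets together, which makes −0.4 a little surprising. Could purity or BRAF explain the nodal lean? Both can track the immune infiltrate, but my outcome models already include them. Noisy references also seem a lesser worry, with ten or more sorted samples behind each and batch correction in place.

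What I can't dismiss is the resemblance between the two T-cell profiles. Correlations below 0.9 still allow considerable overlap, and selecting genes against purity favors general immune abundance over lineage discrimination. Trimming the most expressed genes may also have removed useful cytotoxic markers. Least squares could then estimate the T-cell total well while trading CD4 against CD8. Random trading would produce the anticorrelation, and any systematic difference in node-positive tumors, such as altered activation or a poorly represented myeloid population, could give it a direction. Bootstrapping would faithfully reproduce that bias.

Which genes would decide the trade? I am minimizing squared error on a linear scale, so a residual ten times larger counts a hundred times as much. One enormously expressed gene could push a tumor's shared T-cell signal toward whichever reference fits that gene slightly better. My trimming doesn't prevent this, because it looked only at the references. A gene can be moderate in sorted cells and extreme in a carcinoma.

I'll therefore refit with those genes pruned. I'll find each tumor's most expressed remaining signature gene, remove the union from all tumors and references, and repeat until the anticorrelation is weak, taking above −0.3 as a rough stopping point and checking that discriminating markers survive. That final correlation is selected by my rule, so it validates nothing. But if losing a few genes also erases the nodal lean, the lean was probably an artifact. Only refitted estimates will enter the outcome models, and I'll combine the subsets if the anticorrelation persists or the markers run out.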